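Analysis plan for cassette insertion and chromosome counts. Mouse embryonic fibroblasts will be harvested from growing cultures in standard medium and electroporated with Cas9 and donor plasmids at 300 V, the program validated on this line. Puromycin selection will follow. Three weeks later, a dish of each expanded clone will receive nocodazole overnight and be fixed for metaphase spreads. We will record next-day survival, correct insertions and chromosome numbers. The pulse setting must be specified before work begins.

Fibroblasts can become much easier to kill by electroporation when they have just spent a night in nocodazole, and such cells need a reduced voltage. Here the drug arrives three weeks after the pulse, so it cannot affect pulse tolerance. We will therefore use the validated 300 V unchanged.

Findings on that sensitivity differ among laboratories, and it should be checked directly if arrest ever precedes delivery. For this work, survival will be the next-day live count divided by that of equally seeded unpulsed cells, and insertions will be confirmed by sequencing both junctions.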